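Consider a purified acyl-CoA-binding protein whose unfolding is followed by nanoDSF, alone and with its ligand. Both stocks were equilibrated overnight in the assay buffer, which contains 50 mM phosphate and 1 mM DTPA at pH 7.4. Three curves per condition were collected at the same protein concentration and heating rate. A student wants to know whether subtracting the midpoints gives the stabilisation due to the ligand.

At Tm, folded and unfolded protein are equally abundant. A species X that binds only the folded state adds RT ln(1 + [X]/Kd) to the unfolding free energy, where [X] is its free concentration and Kd its dissociation constant. For modest shifts, this gives

ΔTm ≈ (RT₀²/ΔH) ln(1 + [X]/Kd),

where R is the gas constant, T₀ is the unliganded Tm in kelvin, and ΔH is the unfolding enthalpy.

The expression applies to contaminants as well as intended ligands. If stray zinc is available at concentrations approaching the Kd of a surface site, it inflates the baseline. If it arrives with the ligand, it inflates the shift. Those possibilities are the reason for comparing untreated samples with Chelex-treated protein and ligand.

Here, both stocks contain 1 mM DTPA, a chelator that greatly outnumbers trace metal ions and binds them far more tightly than incidental surface sites do. For metal, [X]/Kd is therefore nearly zero, and the logarithm vanishes.

Ordinary subtraction is valid without further treatment. Average each triplicate and report ΔTm = Tm(with ligand) − Tm(alone), with its uncertainty and the buffer composition.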